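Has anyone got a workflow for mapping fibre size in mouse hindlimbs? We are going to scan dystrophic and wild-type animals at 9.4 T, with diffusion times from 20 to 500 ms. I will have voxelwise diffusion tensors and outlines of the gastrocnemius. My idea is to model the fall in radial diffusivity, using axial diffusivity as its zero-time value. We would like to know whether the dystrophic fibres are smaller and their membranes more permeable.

You may be able to settle the size question, but these fits won't settle permeability.

Your zero-time value is the free diffusivity, D0, of the random permeable barrier model. If it is wrong, the time scale τ and density parameter ζ shift to compensate. Diameter is 2√(D0·τ)/ζ and permeability is √(D0/(4τ)). An overestimate gives smaller, leakier fibres, exactly the pattern you are looking for, and an underestimate gives the opposite. Axial diffusivity (AD) need not miss D0 equally in both strains. Mouse-like outputs prove nothing, because random draws from plausible parameter ranges look realistic too.

First, average radial diffusivity within each outline and fit all three parameters freely, using least squares or a dictionary of model curves.

Second, find cohort averages for τ and for D0 divided by AD, with AD averaged over times beyond 50 ms. Individual τ estimates are too scattered to guide you. A ratio near 0.9 and τ limits of 350–750 ms work in healthy human legs at 3 T, but neither is established for your protocol or for diseased muscle. If your averages disagree, try recalibrating first.

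Third, make maps by dictionary matching, with D0 at your ratio times AD and τ constrained. Fixing D0 alone pushes τ toward its ceiling. The maps will be smoother, but bounding τ leaves most of any diameter bias, and the ratio isn't proven more accurate than AD itself.

Fourth, and most important for your conclusion, refit the regional curves with D0 at AD, at your ratio and below it. Compare the order of the strains in each with the free fits. High settings shrink differences and low settings exaggerate them.

Drop the permeability claim, since that output mostly follows AD with τ confined and is poorly recovered with τ free. Report smaller dystrophic fibres only if every fit agrees, stating how the gap depends on D0. Otherwise, report that size remains unresolved.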